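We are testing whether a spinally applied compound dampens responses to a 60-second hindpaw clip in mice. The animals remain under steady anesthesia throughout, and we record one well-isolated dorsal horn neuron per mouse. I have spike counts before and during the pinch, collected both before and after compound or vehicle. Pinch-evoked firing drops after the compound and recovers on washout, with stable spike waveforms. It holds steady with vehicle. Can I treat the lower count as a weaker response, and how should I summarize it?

A falling count during sustained pinch can conceal a stronger response when the thing counted is one of several competing behaviors. In awake mice, vigorous paw shaking probably leaves less time for licking, which is why a drop in licking alone is ambiguous. Your mice are anesthetized and you count spikes directly. There is no choice between behaviors to distort that count, so read the decrease in the ordinary way.

For each trial, calculate evoked rate as spikes per second during the clip minus spikes per second during the preceding baseline. Subtract each neuron's pretreatment evoked rate from its post-treatment rate. Compare these changes between compound and vehicle, using Welch's t test if the distributions are suitable, and report the difference with a confidence interval. With one neuron per mouse, each animal contributes one independent value.

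Show individual values before treatment, after treatment, and after washout, alongside peristimulus time histograms and spontaneous rates. If the comparison bears out your observation, conclude that the compound reversibly suppresses pinch-evoked firing in these neurons.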